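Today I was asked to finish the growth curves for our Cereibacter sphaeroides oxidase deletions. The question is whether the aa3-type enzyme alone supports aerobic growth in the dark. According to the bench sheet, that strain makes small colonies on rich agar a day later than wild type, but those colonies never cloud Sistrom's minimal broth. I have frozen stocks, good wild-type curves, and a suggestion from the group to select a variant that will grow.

First I will restreak the mutant on Sistrom's medium set with 1.5% agar, supplemented exactly like the broth, and start liquid cultures from those colonies. That lets it meet defined nutrients before it meets liquid. Its growth on plates already hints that the oxidase works, and selecting a variant could give me a mutation I never needed.

Bordetella bronchiseptica with only its aa3 oxidase, Cta1, fails in Stainer-Scholte broth straight from blood agar, yet grows much like wild type after Stainer-Scholte agar. That is just one background, so I will check mine by inoculating equal densities from both plates, with wild type treated identically.

If both routes fail, I will take the broth defect seriously. If only the minimal plates work, I will raise three single-colony starters per strain that way, dilute to an OD600 of 0.1, and record turbidity and viable counts, since turbidity can hide late death. Finally, I will compare the recovered culture's genome with the frozen mutant's to look for suppressors.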